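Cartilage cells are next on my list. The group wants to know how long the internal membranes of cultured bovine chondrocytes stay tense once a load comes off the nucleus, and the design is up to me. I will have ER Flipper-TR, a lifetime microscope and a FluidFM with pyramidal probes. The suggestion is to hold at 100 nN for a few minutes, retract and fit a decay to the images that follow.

That fit assumes lifetime starts falling when the probe leaves. In adherent HeLa cells at this force, it does the opposite: removing a pyramid raises it beyond the indentation value in the ER, nuclear envelope and contact site. Withdrawal may stress the cell a second time, but that is only a possible explanation. Whether chondrocytes respond this way isn't established, so my first job is a pilot that captures the moment of release.

1. I'll choose one hold time and one retraction speed and use them throughout.
2. I'll image before contact, repeatedly under load and straight after withdrawal. Acquisitions of 18 or 40 seconds catch the rise in HeLa. Its duration is unknown, so I'll take later images too.
3. I'll fit a two-exponential reconvolution, with the short component fixed within each image, and work with the long one.
4. I'll keep the three regions apart, since probe shape affects how the response is shared among them.
5. For each cell and region, I'll calculate step = first lifetime after retraction − last lifetime in contact. This is the number that decides the design.
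6. I'll compare the step with the scatter and slope during the hold. If lifetime was already creeping upward, I'll add cells that remain indented for the same total time, to see what continued loading alone does.

An upward step beyond both scatter and slope cannot go into a relaxation fit. In that case, I'll change to a sharpened cylinder with a 1 µm aperture and a 50° bevel, which avoids the rise in HeLa, and repeat the check. Cylinders deform nuclei more and puncture at lower force, so I won't presume intact membranes. Should the group need pyramids anyway, I'll run a cylinder of similar stiffness alongside.

If lifetime instead stays level or falls on release, I'll carry on with the probes we own.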